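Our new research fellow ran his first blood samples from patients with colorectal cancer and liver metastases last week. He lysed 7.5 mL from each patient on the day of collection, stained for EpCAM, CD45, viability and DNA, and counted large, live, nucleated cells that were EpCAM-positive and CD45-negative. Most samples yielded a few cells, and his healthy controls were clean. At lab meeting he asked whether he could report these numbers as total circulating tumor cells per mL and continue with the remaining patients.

We told him to label the existing numbers as CD45-negative counts. Some circulating tumor cells carry CD45, possibly picked up from leukocyte vesicles, and his gate throws them away. Clean controls say nothing about that loss. It could be around a third, or far more or less, so no correction factor will repair it. We recommended this procedure for the remaining patients.

1. Keep staining fresh blood, but identify leukocytes with CD3, CD14, CD16, CD19, CD20 and CD56 pooled in one channel. CD45 stays in a separate channel and no longer excludes anything. This is the essential change.
2. Relax the singlet and size gates, because the missing cells may be as small as leukocytes. Continue requiring live, nucleated events.
3. Retain both lineage-negative and lineage-positive populations. Find the EpCAM-positive cells in each, using fully stained healthy blood and fluorescence-minus-one controls to place the boundary.
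4. Collect the lineage-negative cells as two subsets, with and without CD45.
5. Collect the lineage-positive candidates separately. Tumor cells can display CD3, CD14 or CD16 as well, so these events need examination before being counted or dropped.
6. Image sorted double-positive events to exclude tumor-leukocyte doublets. Genomic support for the added subsets is limited, so ideally check each for copy-number alterations against the patient's leukocytes, which should be flat. Sort extra cells, since most may fail sequencing.
7. Pass 7.5 mL of healthy blood through identical gates to obtain each subset's background. Escaped leukocytes will mainly contaminate the CD45-positive subset.
8. Test recovery with tumor cells cultured for about 16 hours across a permeable insert from leukocytes, after confirming that they are CD45-positive and lineage-negative.

His total per mL is (both lineage-negative subsets + verified lineage-positive tumor cells) / 7.5. He should also report each component, note that clusters and EpCAM-negative cells are missed, and avoid applying conventional prognostic cutoffs to the sum.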